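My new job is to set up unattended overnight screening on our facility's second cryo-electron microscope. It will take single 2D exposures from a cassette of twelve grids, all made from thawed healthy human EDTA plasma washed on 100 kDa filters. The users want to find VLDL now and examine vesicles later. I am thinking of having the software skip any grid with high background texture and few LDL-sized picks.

Each exposure is a projection of all the material through the depth of the ice, and automating the collection won't change that. Human plasma washed on these filters comes out intensely grainy, with VLDL apparent and LDL hard to separate from its surroundings. I'm relying on a slim body of by-eye evidence, but it is enough to tell me that my rule could skip a whole cassette of usable grids. The software should reject for crystalline ice, broken film or excessive thickness instead.

The existing preparation will do for finding VLDL, as long as the users understand that it may miss some particles. For the vesicle work I want size exclusion chromatography, because it gets rid of the grain. That means 0.5 mL of twice-spun, 800 nm filtered plasma on a 35 nm qEVoriginal Gen 2 column in DPBS, then four 0.4 mL collections starting at 2.9 mL. VLDL will come along with the vesicles.

I'll switch off rejection by texture and LDL picks for the first cassette, and request the second column fraction for the vesicle runs.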